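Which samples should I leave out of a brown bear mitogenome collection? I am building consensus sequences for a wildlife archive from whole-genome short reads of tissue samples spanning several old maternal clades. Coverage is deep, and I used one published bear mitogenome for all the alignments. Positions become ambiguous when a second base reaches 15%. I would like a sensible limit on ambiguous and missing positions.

Remap each bear to a reference from its own clade, and only then set limits. Clades distant from your current reference can accumulate spurious ambiguities and gaps despite deep coverage and strict filtering, so you could reject good samples.

Identify clades with a coding-region tree and choose a complete sequence near each root. Using matched alignments, exclude samples with counts above the upper quartile plus 1.5 times the interquartile range, per clade if distributions differ. I cannot say how large the effect is in bears, but mapping everyone to each reference separately will show you.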